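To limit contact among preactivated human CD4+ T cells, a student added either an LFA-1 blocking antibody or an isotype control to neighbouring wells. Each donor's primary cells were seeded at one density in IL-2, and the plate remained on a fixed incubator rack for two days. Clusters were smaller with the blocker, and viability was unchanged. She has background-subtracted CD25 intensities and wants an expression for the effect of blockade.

Take log2(blocked/isotype) within each donor and average the results. Each intensity is the product of detector gain, donor baseline and treatment effect. Paired wells share the first two factors, so division leaves the effect of blockade. Separating cells by days of shaking would introduce another factor, because agitation can depress CD25 and ICAM-1 even in IL-2. That finding varies across labs and needs checking whenever cultures are shaken. Her plate stayed on a fixed rack, however, so no motion factor enters, and the simple ratio answers her question.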